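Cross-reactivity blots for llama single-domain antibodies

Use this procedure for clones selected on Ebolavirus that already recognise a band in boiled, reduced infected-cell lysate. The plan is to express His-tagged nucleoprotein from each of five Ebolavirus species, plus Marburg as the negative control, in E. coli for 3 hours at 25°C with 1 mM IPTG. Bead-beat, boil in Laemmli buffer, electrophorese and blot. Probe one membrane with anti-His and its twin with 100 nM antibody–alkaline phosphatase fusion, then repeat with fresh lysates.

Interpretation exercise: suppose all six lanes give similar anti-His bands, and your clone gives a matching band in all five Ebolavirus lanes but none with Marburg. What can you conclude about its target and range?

The clone binds nucleoprotein, and it recognises that protein from all five Ebolavirus species, with no detectable Marburg cross-reaction under these conditions. Its epitope is most likely a linear stretch conserved within the genus.

The target follows because nucleoprotein is the only viral protein in these lysates, and the clone's band runs at the same position as the anti-His band. The Marburg lane contains the same E. coli proteins and the same tag, so binding to either would have appeared there too. Its comparable anti-His band shows that the protein was expressed, loaded and transferred, which makes the blank a meaningful negative.

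Binding survives boiling, SDS and reduction, so it is unlikely to need the intact fold. Recognition of bacterial protein also shows that mammalian modifications are unnecessary, and the band in infected-cell lysate ties the result to the authentic viral product.

Once fresh lysates give the same pattern, record the clone as a nucleoprotein binder reactive with all five species tested. Ranking its affinity for each would take a titration.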